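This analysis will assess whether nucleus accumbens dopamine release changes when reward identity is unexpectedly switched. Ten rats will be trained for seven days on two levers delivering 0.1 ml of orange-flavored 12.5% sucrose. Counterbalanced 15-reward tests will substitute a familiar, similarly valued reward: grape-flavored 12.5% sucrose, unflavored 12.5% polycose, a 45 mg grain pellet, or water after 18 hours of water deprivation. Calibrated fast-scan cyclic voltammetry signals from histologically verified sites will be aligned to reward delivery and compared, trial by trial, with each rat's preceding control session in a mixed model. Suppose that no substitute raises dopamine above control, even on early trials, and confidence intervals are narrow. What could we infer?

A null result is informative only if the rats had an expectation and could notice its violation. Seven days with one reward should establish that expectation. A change from orange to grape might conceivably attract little attention, but polycose tastes different from sucrose to rats, water lacks sweetness, and a pellet must be chewed. Failure to notice cannot reasonably explain all four results.

A surprise response could also fade within 15 rewards and vanish in a session average, but the trial-by-trial comparison would reveal it on the first deliveries. Familiar, similarly valued substitutes keep novelty and value changes small, and narrow confidence intervals exclude any increase larger than their upper limits, which will be reported for each substitute.

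We would infer that an unexpected change in reward identity, at similar value, is not sufficient to raise delivery-evoked dopamine appreciably at these accumbens sites. This would fit a signal that tracks errors in predicted value, with little added response to identity alone in this task.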